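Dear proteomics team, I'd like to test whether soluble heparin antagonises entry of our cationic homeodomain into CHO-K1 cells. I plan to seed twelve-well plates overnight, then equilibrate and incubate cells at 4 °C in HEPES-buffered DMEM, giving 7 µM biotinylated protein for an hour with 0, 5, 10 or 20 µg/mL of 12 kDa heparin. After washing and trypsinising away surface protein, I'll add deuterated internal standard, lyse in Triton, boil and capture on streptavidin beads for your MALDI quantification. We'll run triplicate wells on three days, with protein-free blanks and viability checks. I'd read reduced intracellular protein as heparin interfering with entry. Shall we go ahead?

Incubation at 4 °C largely stops endocytosis, which would defeat an uptake assay for most proteins. Cationic homeodomains, however, can also cross the plasma membrane directly in the cold, and CHO-K1 cells carry the surface glycosaminoglycans that support their binding and entry. Pre-equilibration therefore isolates a relevant route, while HEPES maintains pH outside the incubator.

The heparin doses initially look low. At 12 kDa, they correspond to roughly 0.4, 0.8 and 1.7 µM, against 7 µM protein, so one-to-one binding could sequester only about a quarter of it. Yet each chain carries roughly twenty disaccharides and seventy negative charges, enough to bind several homeodomains. At a rough estimate of three to five proteins per chain, the series runs from binding about a quarter of the protein to binding most or all of it. That is a useful range for detecting antagonism.

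Surface-bound protein could masquerade as internalised material, making simple displacement look like reduced entry. Trypsin addresses this well, because a homeodomain is rich in lysine and arginine, and MALDI distinguishes intact protein from digestion fragments. Heparin complexes might shield some protein, but washing should remove most of them, and any survivors would tend to hide inhibition rather than create it.

Heparin might also impair capture or suppress ionisation. Little should remain after washing, and the deuterated standard, added before lysis, shares those effects along with subsequent degradation and handling losses. Boiling further limits proteolysis and releases protein from cellular partners. The blanks cover endogenous biotinylated material, and the viability checks address membrane damage. Sequestration in the medium is no artefact here, since it is one way for heparin to antagonise entry.

No identified risk seems large enough to justify a change, so the experiment should go ahead as planned. A dose-dependent fall would support, with fairly good confidence, heparin interfering with direct entry at 4 °C.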